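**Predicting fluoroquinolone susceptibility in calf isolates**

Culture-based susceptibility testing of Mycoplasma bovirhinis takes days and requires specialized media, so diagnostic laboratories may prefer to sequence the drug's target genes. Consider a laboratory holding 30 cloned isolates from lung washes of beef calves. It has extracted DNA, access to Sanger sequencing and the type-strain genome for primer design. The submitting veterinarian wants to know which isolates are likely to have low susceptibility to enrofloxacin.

Sequence three targets with separate, specific primers: gyrA, parC and the divergent homolog parC′, designing the last pair from field-isolate genomes. Many isolates carry both homologs, and type-strain primers return wild-type parC even when parC′ is mutated. This can conceal roughly half of the mutants.

Predict low susceptibility from a GyrA Ser83 substitution together with a Ser80 substitution in either homolog (Escherichia coli numbering). Predict higher susceptibility only when each ParC homolog present is wild type. Because the role of parC′ is inferred from association, check a subset against minimum inhibitory concentrations.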